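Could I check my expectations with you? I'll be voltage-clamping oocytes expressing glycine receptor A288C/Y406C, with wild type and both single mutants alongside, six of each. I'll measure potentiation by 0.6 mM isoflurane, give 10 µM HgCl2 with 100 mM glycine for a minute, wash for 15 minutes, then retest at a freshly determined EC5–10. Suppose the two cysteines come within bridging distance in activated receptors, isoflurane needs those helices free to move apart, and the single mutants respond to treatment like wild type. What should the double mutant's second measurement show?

Mercury(II) binds a thiolate very tightly, and if a second is within reach it forms an S-Hg-S bridge that ordinary washing won't remove. Your saturating glycine drives the receptors into the activated conformations where, on your assumption, 288 in TM3 and 406 in TM4 are close enough. So the treatment should tie those helices together, and they should still be tied 15 minutes later.

Could each cysteine instead pick up its own mercury, with the adducts simply obstructing isoflurane? Position 288 does border the proposed anaesthetic cavity. But if an adduct at either position were enough, that single mutant would lose potentiation too, and you're supposing both behave like wild type. You would need two individually harmless adducts that interfere only together. You would also need the second thiol to find another mercury at 10 µM before reaching the one tethered beside it, whose effective local concentration should be far higher. Bridging should win comfortably, so that doesn't change my expectation.

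The double mutant's second measurement should show much less isoflurane potentiation than its first, possibly almost none, while wild type and both singles stay near their starting values. How much remains will depend on the fraction of subunits bridged in that minute. Because you redetermine the EC5–10, a shift in glycine sensitivity won't masquerade as lost potentiation, and I'd read the drop as the effect of the crosslink.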